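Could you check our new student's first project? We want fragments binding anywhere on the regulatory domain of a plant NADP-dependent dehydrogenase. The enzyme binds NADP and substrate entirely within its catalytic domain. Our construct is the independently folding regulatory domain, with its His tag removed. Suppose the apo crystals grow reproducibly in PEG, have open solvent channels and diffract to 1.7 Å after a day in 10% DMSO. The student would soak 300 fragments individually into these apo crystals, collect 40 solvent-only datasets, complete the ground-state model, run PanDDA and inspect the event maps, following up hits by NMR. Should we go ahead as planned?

Let's start with what could leave us with 300 good datasets and a misleading answer. With a dehydrogenase, we might worry that apo crystals lack a pocket that forms only when the cofactor binds. But NADP and substrate bind entirely within the catalytic domain, and we are screening an independently folding regulatory domain, so neither ligand is missing from a site in our construct. The tag is gone too, so it cannot cover a pocket or create an artificial one.

Next we have the lattice. Open channels should let fragments diffuse in, although packing will hide some surface and may hold a flexible pocket shut. That would matter if we needed one particular site, but we will accept binding anywhere, so it costs us only some possible hits. The more plausible trap is a fragment held between neighbouring molecules in a pocket that exists only in the crystal. We may well see a few, but symmetry mates will be visible when we inspect the maps, and the planned NMR tests binding in solution. A hit on the face normally covered by the catalytic domain might not carry over to the whole enzyme, though it still meets our stated aim.

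Could we miss weak binders through poor data? The crystals grow reproducibly and reach 1.7 Å after a day in 10% DMSO, so supply and solvent tolerance are established. Individual fragments may crack crystals or dissolve poorly, but separate soaks confine those losses. Forty solvent-only datasets should give PanDDA a reasonable background, supplemented by the many soaks in which nothing binds. Completing the ground-state model also helps us avoid mistaking PEG, DMSO or alternative side-chain conformations for fragments. Even a hit rate of a few percent would give the student several compounds to follow.

What remains is the ordinary risk that this domain has few good pockets, and the screen is a sensible way to find that out. We should go ahead as planned.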